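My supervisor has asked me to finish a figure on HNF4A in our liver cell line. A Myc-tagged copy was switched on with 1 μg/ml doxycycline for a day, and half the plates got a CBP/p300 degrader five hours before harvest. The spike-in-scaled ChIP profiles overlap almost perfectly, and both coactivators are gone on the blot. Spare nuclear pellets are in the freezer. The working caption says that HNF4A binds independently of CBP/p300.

I have a blot for the coactivators but none for HNF4A itself. That gap matters, because degrading CBP/p300 can make a doxycycline-controlled construct produce more protein. Overlapping profiles might then come from a larger pool of molecules that each bind more weakly, and spike-in scaling would leave that untouched. Support for this is narrow, so I will thaw the pellets and quantify the tag before assuming anything.

If levels agree, the result stands for that five-hour window. If the treated cells have more, I need new chromatin, since saturation and cooperativity make an arithmetic correction untrustworthy. I would leave the controls at 1 μg/ml, step doxycycline down in the treated plates on the same timetable, and find where nuclear HNF4A is equal. Then I would repeat the ChIP, blotting that batch for the tag and both coactivators.

The figure should separate sites by their pre-induction p300 signal and include an inhibitor experiment with its own abundance check. For now, my caption can say only that signal was unchanged at the same doxycycline dose.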